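When a signal disappears, what has actually gone? Fly geneticists who trigger cell death for many hours, then allow recovery, see a stress reporter mainly in the survivors. A shorter trigger reveals it in dying cells too. Cells far along the road to death probably just run out of reporter.

Blood laboratories face a related puzzle. Some analysers identify neutrophils, a kind of white cell, by a stored enzyme. Even gentle isolation makes the cells discharge part of that store, and the machine files some under another type. In both settings, what happens to a cell alters the evidence used to count it.

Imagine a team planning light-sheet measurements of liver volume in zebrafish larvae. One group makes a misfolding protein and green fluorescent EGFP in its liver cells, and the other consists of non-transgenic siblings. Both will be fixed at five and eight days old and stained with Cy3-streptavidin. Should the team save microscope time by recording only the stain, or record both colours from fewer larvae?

The organ's boundary is being defined by its chemistry, and stressed tissue may change its chemistry without changing its size. Streptavidin binds the liver's natural biotin, the equivalent of the neutrophil's enzyme, while the misfolding protein supplies the stress. If staining fades, the team will report wasting that is overstated or unreal.

That is only a possibility for this line. But in zebrafish livers overproducing another protein, UHRF1, staining vanishes between days five and seven, probably as specialised functions fail, while siblings stain normally. One stain for everyone can thus be an unequal measure.

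The team should record both colours, verify that EGFP survives processing, and look for green liver without stain. At an age when transgenics show both, it should measure each independently. If the measurements agree and staining later fades, it should outline transgenics by EGFP and siblings by streptavidin, checking some older livers anatomically.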